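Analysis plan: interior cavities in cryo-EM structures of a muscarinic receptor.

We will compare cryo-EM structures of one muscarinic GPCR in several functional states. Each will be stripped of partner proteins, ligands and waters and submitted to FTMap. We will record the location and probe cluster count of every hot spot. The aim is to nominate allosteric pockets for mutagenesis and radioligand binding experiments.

The natural first pass would be to discard every pocket below 16 clusters. We will not do so, because this soluble-protein threshold excludes a sizeable minority of real GPCR allosteric sites, with low counts occurring in M2 among others. A pocket can also pass in one structure and fail in another.

Each seven-helix domain will be analyzed separately with FTMap and FTSite. A pocket will qualify if it contains FTMap hot spot 0, 1 or 2, or matches a top-three FTSite site. As an exploratory addition, counts for hot spots with centers less than 5 Å apart will be summed in every pocket, and pockets entering the top three on reranking will be included. Acetylcholine and lipid sites will then be set aside.

Recovery by rank is documented mainly for modulator-bound crystal structures, and equal performance with these cryo-EM models will not be assumed. If both programs leave a known allosteric pocket outside the top three, we will add another detection method. All qualifying interior pockets, even with counts near ten, will proceed to experiments, together with any other allosteric candidate reaching 16.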